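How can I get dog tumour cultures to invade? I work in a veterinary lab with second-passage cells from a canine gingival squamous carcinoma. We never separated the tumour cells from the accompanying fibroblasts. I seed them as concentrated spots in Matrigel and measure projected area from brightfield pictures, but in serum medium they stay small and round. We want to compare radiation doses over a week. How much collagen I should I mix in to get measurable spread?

Small, round colonies are what you tend to get when neither Matrigel nor ordinary serum medium gives much stimulus to invade. Either can be changed, but with fibroblasts in the spot I would change the medium and add no collagen. They grip collagen fibres and can contract the gel to destruction in around five days. Your projected area would then fall in a way that resembles a radiation effect. No reliably safe amount is known.

Make the gel from Matrigel only, at 4 mg/mL, and keep seeding densely, with about 5,000 cells in 5 µL. Grow some of the tumour's fibroblasts to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Harvest that medium, centrifuge it and pass it through a 0.22 µm filter. Feed your spots with one part of this to one part complete Endothelial Cell Growth Medium 2.

This advice rests on a small amount of human head and neck work, so both dog cells and irradiation need validating. Start with a full week of unirradiated wells, confirming that cells spread and the gel does not retract.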